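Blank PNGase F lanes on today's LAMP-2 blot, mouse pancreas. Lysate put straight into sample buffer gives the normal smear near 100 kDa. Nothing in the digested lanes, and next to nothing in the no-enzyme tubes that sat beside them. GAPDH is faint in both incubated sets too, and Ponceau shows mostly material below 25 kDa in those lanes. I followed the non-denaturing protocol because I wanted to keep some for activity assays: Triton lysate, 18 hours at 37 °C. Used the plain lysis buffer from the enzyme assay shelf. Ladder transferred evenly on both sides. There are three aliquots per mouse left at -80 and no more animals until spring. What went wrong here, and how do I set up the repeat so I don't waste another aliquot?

Pancreatic proteases almost certainly digested your samples during 18 warm hours in Triton, probably without inhibitors. The damaged no-enzyme controls clear PNGase F, and the low Ponceau material is the debris. Your frozen aliquots should be usable if you denature first.

1. Thaw one aliquot on ice, immediately removing any activity assay portion. To the rest, add 2x protease inhibitor cocktail, 1 mM fresh PMSF and 5 mM EDTA.
2. Promptly add SDS to 0.5% and DTT to 40 mM, and heat at 95 to 100 °C for 10 minutes. Freeze the surplus in small portions for retries.
3. Cool 20 to 30 µg, then add reaction buffer, fresh inhibitors and NP-40 to 1%, which protects PNGase F from SDS.
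4. Digest with 1 µL enzyme for 1 hour at 37 °C, and run it beside a mock and an unincubated sample.

Thaw the other mice's samples only once the mock matches the unincubated lane on Ponceau and digested LAMP-2 appears around 40 to 50 kDa.

If the mock still degrades, TCA precipitate a saved portion, wash with acetone and redissolve in hot denaturing buffer. If only the digested lane is blank and its Ponceau looks normal, reprobe with an antibody against a LAMP-2 peptide, since yours may need the glycans. Rat clone GL2A7 can lose its signal after PNGase F, though not in every setup, so if that's yours, check it on this first aliquot with the second antibody ready.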